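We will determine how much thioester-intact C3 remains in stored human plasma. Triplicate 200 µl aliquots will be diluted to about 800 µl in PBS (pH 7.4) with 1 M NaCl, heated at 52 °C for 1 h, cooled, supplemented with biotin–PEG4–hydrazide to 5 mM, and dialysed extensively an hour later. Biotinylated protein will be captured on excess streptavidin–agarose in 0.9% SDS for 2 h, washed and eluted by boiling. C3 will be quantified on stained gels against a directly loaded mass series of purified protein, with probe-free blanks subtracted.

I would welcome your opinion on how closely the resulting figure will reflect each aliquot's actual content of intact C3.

Let's start with what hydrazide tagging normally relies on. It is usually applied to aldehydes on oxidised glycoproteins, which persist, so we can generate them first and add the probe later. C3's thioester behaves differently. It survives in plasma because it is buried, and once exposed it is quickly consumed.

Now we follow our hour at 52 °C. Heat and salt loosen the protein and expose the thioester, but no probe is present. The bond hydrolyses, reacts with nearby nucleophiles or undergoes autolytic cleavage, and cooling will not restore it. Could water's competition be tolerable? With hydrazide already present it might be, since a good nucleophile can compete despite water's excess. Here, however, we would need exposed thioester to survive for many minutes, which is very unlikely. Any C3 that stays native still shields its thioester from the bulky probe, so it should label poorly too.

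We might nevertheless see a band, because stored proteins carry carbonyls that react with hydrazide. Probe-free blanks cannot subtract that signal, and directly loaded standards reveal nothing about labelling or recovery.

We should therefore expect a severe underestimate, probably near background, even in plasma rich in intact C3. We need to add the hydrazide before heating and keep it present throughout. We should also use methylamine-inactivated plasma, with probe, as the blank, and carry a known amount of native C3 spiked into plasma through the whole procedure. That recovery will tell us whether the corrected method supports an absolute figure.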